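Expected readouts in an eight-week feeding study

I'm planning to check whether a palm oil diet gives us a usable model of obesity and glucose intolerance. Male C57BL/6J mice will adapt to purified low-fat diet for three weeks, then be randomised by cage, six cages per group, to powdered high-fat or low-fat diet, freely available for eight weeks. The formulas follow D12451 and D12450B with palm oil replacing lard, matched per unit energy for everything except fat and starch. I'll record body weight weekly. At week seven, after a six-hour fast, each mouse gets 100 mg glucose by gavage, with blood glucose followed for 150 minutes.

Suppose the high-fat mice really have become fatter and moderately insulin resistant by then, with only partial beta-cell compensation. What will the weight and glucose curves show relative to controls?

The glucose dose is fixed at 100 mg per mouse, so the heavier animals receive less per gram. At rough weights of 28 g for controls and 35 g for high-fat mice, that is about 3.6 versus 2.9 g/kg. Could the smaller relative dose hide their intolerance?

For that to happen, the extra weight would have to bring a comparable increase in glucose distribution volume and disposal capacity. Most of it will be fat, which adds little to either, while lean mass will be fairly similar between groups. The fixed dose therefore gives a similar challenge to the tissues that handle most of the glucose. It is also a substantial load for both groups, enough to expose insulin resistance that the beta cells only partly offset. The dosing is sound, and the expected difference should show.

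The weight curves will start together after adaptation, begin to separate within the first two or three weeks, and continue to diverge. Controls should gain a few grams, while the high-fat mice should finish roughly 4 to 8 g heavier than controls, probably with more variation between animals.

In the tolerance test, the high-fat mice will probably start with modestly higher fasting glucose. Both groups will peak at around 15 to 30 minutes, but the high-fat curve should rise higher and fall more slowly, with clear separation at about 30 to 90 minutes. Controls should be approaching baseline by 120 to 150 minutes, when the high-fat mice may still be somewhat elevated. Their area under the curve will be larger, including after subtraction of the fasting value.

Compare the curves with cage as the experimental unit, giving six per group. Under the conditions you describe, you should see both greater weight gain and impaired glucose tolerance, giving you a usable model.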